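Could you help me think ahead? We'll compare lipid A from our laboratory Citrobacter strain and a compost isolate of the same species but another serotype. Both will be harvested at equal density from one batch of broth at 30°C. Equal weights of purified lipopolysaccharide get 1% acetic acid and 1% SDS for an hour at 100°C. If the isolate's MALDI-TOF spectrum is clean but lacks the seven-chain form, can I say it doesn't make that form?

**Reply:** Most people would first ask about growth conditions, but you've matched medium, temperature and harvest density.

I'm more interested in the newcomer inheriting a procedure established on something else. When materials have different working ranges, an apparent absence may only mean that the conditions were wrong for one of them. The DNA repair enzyme APE1 seems unable to cut peptide-bearing lesions in its usual buffer, yet cuts them with less magnesium and slight acidity, for reasons nobody knows.

Your isolate's lipopolysaccharide could be just such a reluctant substrate. Whatever stays intact is nearly invisible by MALDI-TOF, so you might declare a form missing when it was never released.

The standard hour can fail on one strain of a species, which may need around four times the acid, SDS and time. Evidence is limited, and core differences are only suspected, so serotype is merely a warning. Run treated and untreated portions of both strains on a silver-stained gel. If the isolate keeps its O-antigen ladder, double acid and SDS, then double again if necessary, sampling hourly for four hours. Take the mildest conditions that clear the ladder, and confirm the spectrum with independent material in 1 M acetic acid at 100°C for 1.5 to 4 hours. Because acid can itself remove chains, check that your laboratory strain keeps its seven-chain form under the stronger treatment before making the claim.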